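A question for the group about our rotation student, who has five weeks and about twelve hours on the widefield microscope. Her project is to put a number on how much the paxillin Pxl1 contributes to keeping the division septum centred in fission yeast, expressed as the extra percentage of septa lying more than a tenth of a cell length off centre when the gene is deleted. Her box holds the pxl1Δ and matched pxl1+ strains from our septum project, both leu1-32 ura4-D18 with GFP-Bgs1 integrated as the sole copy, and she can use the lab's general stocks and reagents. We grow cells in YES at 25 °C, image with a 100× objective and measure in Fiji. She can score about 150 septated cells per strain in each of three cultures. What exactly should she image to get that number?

The easy course is to image GFP-Bgs1 in the two strains she has and subtract the percentages. I need to ask whether that difference would belong to Pxl1 alone.

Resolution doesn't worry me, because a tenth of a dividing cell is typically about 1.4 µm, easily measured at 100×. Counting is adequate too: with 450 cells per strain, the binomial standard error of the difference is at most about 3.3 percentage points, and three cultures will expose additional variation. The auxotrophies are matched and supplemented in YES. GFP-Bgs1 marks the enzyme in membranes, including tips and vesicles, so it could blur which cells count as septated, but a wall stain solves that.

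The tag itself is harder to dismiss. Bgs1 builds the primary septum and helps hold the ring in place, a job it shares with Pxl1, and every Bgs1 molecule in these cells carries GFP. A slightly impaired fusion could look normal while Pxl1 is present, yet let rings slide once it is gone. That would give exactly the off-centre septa she is counting, and the matched control would not subtract it. I don't know that the fusion is impaired, but her whole result is an effect size, and she doesn't need GFP to see a septum. Calcofluor will show it cheaply. If general stocks lack an untagged deletion, a cross and genotyping should take about two weeks, and six cultures fit comfortably into twelve microscope hours.

So I'll have her image Calcofluor-stained pxl1Δ and pxl1+ cells with native, untagged bgs1+, in the same auxotrophic background, growing exponentially in YES at 25 °C, with a bright-field frame for the cell ends. She should score 150 septated cells in each of three cultures per strain and report the difference in the percentage displaced by more than a tenth of cell length. I'm confident that this gives the number she was asked for, whether or not the tag matters.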